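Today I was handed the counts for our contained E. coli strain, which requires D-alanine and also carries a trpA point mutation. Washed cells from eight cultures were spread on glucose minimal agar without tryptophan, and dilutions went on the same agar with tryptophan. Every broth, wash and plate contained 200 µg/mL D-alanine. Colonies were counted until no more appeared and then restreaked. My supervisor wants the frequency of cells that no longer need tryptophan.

My first thought is whether these plates could lose the cells I am meant to count. That happens when selection withholds a wall precursor. An escapee making barely enough D-alanine may have a weak wall and burst on ordinary agar, which is why such assays need a parallel count on sucrose and magnesium medium.

Here, though, D-alanine was supplied throughout. The only thing withheld was tryptophan, so a revertant has everything it needs to build a normal wall. I have no reason to pour protective plates, and the existing counts will do.

For each culture, I will calculate viable cells plated from the tryptophan-containing plates, allowing for dilution and volume, and divide confirmed revertants by that number. If a culture gave none, I will use three divided by cells plated as its 95% upper bound. I will show all eight values with their median, because an early mutation can make one culture unusually high.

I will label the result as the frequency of tryptophan independence. It says nothing about escape from the D-alanine requirement.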